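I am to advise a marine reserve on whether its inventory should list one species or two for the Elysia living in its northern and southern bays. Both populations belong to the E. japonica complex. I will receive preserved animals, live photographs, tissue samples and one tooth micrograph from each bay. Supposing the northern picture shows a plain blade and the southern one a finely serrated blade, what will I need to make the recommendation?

Those pictures would tempt me to list two species, but two such teeth could come from the same slug. Elysia aowthai belongs to this complex, and one of its radulae can display both smooth and finely denticulate edges. No one has established why, or whether other populations do the same, so I need to look within animals from each bay before comparing the bays.

The northern score is the weak point. Clear denticles would prove that the southern animal makes them, while one plain blade would say little about its neighbours. An older tooth can have denticles when the active one looks smooth. That observation rests on very little material, so I can't guess how often it happens, but I mustn't write off the descending limb as worn. Nor can I just choose an unused ascending tooth, as denticles are reported to be irregularly distributed.

I'll work in this order.

1. I'll prepare dried, gold-coated radulae from both bays for scanning electron microscopy at 15 kV. Our light microscope could miss the very feature I need.
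2. I'll take an overview of each and mark the active tooth as my reference for positions.
3. I'll compare its edge with the edges of the descending teeth.
4. Where all of those look smooth, I'll go over every clean, intact edge I can see in both limbs, and write down what I covered.
5. Where both states turn up, my report will show both and say where they sit.
6. I'll compare tooth tips, pericardium, dorsal sinuses and DNA between the bays. When matching published names, I'll leave "smooth" unconfirmed if it rests on one tooth or a light microscope.

Even a consistent difference in denticles would not be enough alone in this complex. I'll recommend two entries only if the other anatomy and the DNA support the split.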